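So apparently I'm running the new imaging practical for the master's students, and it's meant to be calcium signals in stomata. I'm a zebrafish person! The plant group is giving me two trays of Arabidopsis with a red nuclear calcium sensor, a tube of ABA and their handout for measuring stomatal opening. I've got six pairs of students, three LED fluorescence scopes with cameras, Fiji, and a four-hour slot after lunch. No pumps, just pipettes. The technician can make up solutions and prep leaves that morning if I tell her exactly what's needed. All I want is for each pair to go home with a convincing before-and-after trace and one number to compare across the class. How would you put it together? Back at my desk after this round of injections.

I'd use ice-cold buffer for the dependable trace and treat ABA as the experiment, since its calcium responses are patchy.

1. Ask the technician for 18 lower epidermal peels, secured in dishes with silicone medical adhesive, under 1 ml of the handout's opening buffer and lit for two hours. She should also prepare ice-cold opening buffer, recording buffer (the same recipe without CaCl₂), and 100 µM ABA and matched vehicle in recording buffer.
2. Give each pair two 40-minute turns, one for vehicle and one for ABA.
3. Just before imaging, rinse into 1 ml of recording buffer, since even 20 µM CaCl₂ can set nuclei fluctuating and spoil the "before" trace.
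4. Image every two seconds, recording three minutes of baseline, fifteen after adding 110 µl of treatment, and three after 2 ml of cold buffer, which also restores calcium.
5. In Fiji, subtract background, measure five nuclei and compare mean peak ΔF/F₀ after cold plus calcium.

Rehearse once to fix the exposure and check for quiet baselines and clear responses, and keep that movie for anyone whose peel fails.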